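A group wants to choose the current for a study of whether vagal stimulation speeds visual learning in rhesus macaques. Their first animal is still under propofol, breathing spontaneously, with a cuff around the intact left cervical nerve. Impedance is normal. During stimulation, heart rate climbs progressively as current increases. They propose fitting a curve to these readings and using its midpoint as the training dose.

Start with what generates the curve. Vagal activation slows the heart and sympathetic activation speeds it, so, approximately:

Heart rate change = sympathetic acceleration − vagal slowing.

The vagal term is only a few percent under these conditions, so modest sympathetic recruitment could reverse the sign. Rhesus anatomy offers a source, because the sympathetic trunk usually adjoins the vagus and can share its epineurium. The proposed midpoint may therefore describe two nerves.

One measurement cannot determine both terms, so the separation must be physical. Trace the trunk under magnification along 3 cm, delicately open any shared covering while sparing fascicles, and reseat the cuff with the trunk outside. Evidence for reversal is sparse, so check whether the acceleration disappears.

The remaining cardiac signal is too small for dosing, which leaves breathing. Its 15-second delay calls for 30-second trains (biphasic, 30 Hz, 100 µs per phase) between rests at least as long. Increase from 0.2 mA until respiratory change, 100 × (rate − baseline) / baseline, repeatedly falls below −20. Choose the training dose after rechecking response and comfort awake, from about two weeks.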